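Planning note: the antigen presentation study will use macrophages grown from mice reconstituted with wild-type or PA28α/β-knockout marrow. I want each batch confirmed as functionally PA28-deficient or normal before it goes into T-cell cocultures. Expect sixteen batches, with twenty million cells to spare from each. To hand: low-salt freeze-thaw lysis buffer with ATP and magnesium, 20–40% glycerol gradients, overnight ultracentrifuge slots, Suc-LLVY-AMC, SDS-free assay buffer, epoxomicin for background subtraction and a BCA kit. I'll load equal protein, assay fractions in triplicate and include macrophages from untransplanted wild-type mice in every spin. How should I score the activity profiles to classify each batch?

Twenty million macrophages should yield roughly a milligram or two of soluble protein, enough for a gradient. The labor is larger: sixteen batches at twenty fractions each, in triplicate with and without inhibitor, approach two thousand wells, plus about four overnight spins in a six-bucket rotor.

How much of that fluorescence would depend on PA28α/β? With ATP and magnesium present, 26S proteasomes stay assembled and cleave Suc-LLVY-AMC vigorously in either genotype. Free 20S contributes some activity, as can cores carrying PA28γ or PA200. Epoxomicin inhibits all of them, so subtraction removes other proteases while leaving this background intact.

Would the gradient separate out the relevant part? Low salt and omitting SDS help preserve PA28 activation. However, a PA28 ring adds only about 200 kDa to a 700 kDa core, and proportionally less to a 19S-capped particle, so these complexes overlap their neighbors. Binding is also reversible, and an overnight run allows hours for diluted complexes to dissociate. Wild-type profiles could therefore look much like knockout profiles, though results with this substrate in proteasome-component knockouts vary between labs.

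Could careful scoring recover the difference? A ratio of 20S-region to 26S-region activity might shift, but it also moves with 26S breakdown and the cells' activation state. Equal protein and triplicates correct neither. The untransplanted control shows a normal profile, but without a verified knockout you cannot tell what deficiency looks like or where to put a threshold.

What is most likely to be wrong with a batch? Apart from a labeling error, it is surviving host cells, assuming wild-type recipients. Ten percent contamination would restore only about a tenth of an already uncertain difference. PA28 protein itself has essentially no background in a true knockout, and its absence establishes loss of its function.

I would not classify batches from these profiles. Immunoblot about 20 µg of each lysate for PA28α and PA28β, with a loading control and a wild-type dilution series down to five percent. Accept knockout batches below that limit and wild-type batches near the reference, and withhold intermediate batches from coculture.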